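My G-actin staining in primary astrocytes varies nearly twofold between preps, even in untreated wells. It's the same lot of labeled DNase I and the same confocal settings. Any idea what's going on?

Most likely the cultures really differ. Astrocyte actin is sensitive to density, age and serum, and flat, stress fiber-rich cells differ from stellate ones in both polymerization and thickness, which changes the brightness of a confocal slice. Standardize seeding density, passage, days in culture, serum lot and time since feeding, and check GFAP and Iba1 for varying microglial contamination.

Next comes processing, since monomer is easily lost. Use fresh methanol-free 4% formaldehyde for 15 minutes and 0.1% Triton for a timed five. The same probe lot can also deteriorate and laser output can drift, so use single-use aliquots and image a fluorescent reference slide each session.

To separate these, fix, stain and image two or three preps together, using frozen stocks at matched passage if necessary. If the gap persists, it's the cultures, and if it closes, it's technical. Plotting your existing values against cell density and staining date may tell you sooner. Exclude nuclei, because DNase I also binds DNA, and measure summed stacks relative to a total protein stain.

Some spread will remain, which is normal for primary cells. Compare treatments with each prep's own untreated wells and count preps as your replicates. If the baseline itself matters, confirm it by blotting soluble and pelleted actin.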